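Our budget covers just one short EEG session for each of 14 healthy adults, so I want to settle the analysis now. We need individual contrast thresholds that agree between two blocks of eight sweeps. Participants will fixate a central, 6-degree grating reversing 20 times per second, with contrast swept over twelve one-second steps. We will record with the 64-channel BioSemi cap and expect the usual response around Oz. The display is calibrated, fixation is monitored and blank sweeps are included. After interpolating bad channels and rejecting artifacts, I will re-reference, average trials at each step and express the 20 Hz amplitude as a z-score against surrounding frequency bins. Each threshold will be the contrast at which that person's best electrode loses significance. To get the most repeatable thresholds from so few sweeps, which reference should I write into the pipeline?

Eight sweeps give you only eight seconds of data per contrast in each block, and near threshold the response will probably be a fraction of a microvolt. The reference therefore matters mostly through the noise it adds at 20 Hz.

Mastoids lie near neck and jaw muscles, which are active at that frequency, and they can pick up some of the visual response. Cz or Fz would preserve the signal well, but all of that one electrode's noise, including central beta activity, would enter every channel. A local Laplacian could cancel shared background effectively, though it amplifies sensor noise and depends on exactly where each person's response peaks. Would those costs outweigh the noise it removes? Your threshold depends on a z-score, so losing microvolts does no harm if the background falls further. A small central grating should give a compact peak near Oz, whereas much of the posterior background is shared between neighboring electrodes. Subtracting those neighbors should therefore cancel proportionally more noise than response, and averaging several limits the sensor noise they add. The common average would leave much of that regional background in place and could bring in distant muscle activity. Small shifts in the peak are partly covered by choosing each person's electrode.

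I would write in a local occipital reference, subtracting the mean of Oz, O1, O2, POz and Iz after repairing bad channels. Including Oz merely rescales its difference from the four neighbors, which leaves its z-score unchanged. Choose each person's best occipital electrode from the higher contrast steps and keep it for both blocks. The advantage could disappear for a broad or lateralized response, so also report agreement between blocks under the common average as a secondary check.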